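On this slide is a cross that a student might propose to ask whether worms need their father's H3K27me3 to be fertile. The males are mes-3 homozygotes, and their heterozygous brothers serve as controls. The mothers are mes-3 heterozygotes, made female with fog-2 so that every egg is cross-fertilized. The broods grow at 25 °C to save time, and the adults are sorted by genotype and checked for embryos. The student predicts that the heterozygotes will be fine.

Those mothers carry fog-2 where a specialist would look for fem-2. Both mutations stop selfing, but the reported sterility needs fem-2(ts) alongside maternal mes-3/+, and then it strikes most heterozygous offspring as well. Our student could therefore see fertile worms and wrongly credit the zygotic gene. Start instead with mes-3/+; fem-2 mothers raised at 24 °C, and keep the matings and broods at 15 °C. Once that works, change the feminizing allele and the rearing temperature individually, because there is little direct evidence on what either substitution does.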